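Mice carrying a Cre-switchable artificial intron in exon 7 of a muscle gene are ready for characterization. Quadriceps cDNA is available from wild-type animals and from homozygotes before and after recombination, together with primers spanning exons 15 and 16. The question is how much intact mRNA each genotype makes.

Measure where exon 7's downstream portion meets exon 8. The reason follows from the inserted donor's ability to splice straight onto exon 8, deleting that portion sometimes before Cre and, in susceptible genes, nearly always after.

Thus distant signal = portion-containing RNA + skipped RNA, and the total can conceal a loss. The new assay isolates the first term. With each scaled to wild type as 100 × 2^(−ΔΔCt), excess distant signal suggests skipping.

Skipped RNA also lacks the cassette's stops, so choose sites where skipping shifts the frame. Outcomes differ and their frequencies are unknown, so verify each line.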